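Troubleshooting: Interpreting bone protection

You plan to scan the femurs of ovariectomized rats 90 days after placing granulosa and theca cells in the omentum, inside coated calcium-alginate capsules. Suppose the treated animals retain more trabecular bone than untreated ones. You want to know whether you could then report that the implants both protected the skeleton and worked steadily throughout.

Preserved bone shows protection, but cannot establish steady secretion. With some of these capsules, bone benefits even though estradiol drops from around day 40–60. This isn't seen in every lab, so track estradiol and progesterone weekly until the scan, with empty-capsule and ovary-intact groups, and examine the implants for mineral.

Leave the gel unchanged if estradiol holds. If it alone keeps sinking, test strontium crosslinking, which prevents that drop in this design, beside calcium. Strontium can itself affect bone, so give that experiment an empty strontium-capsule group.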